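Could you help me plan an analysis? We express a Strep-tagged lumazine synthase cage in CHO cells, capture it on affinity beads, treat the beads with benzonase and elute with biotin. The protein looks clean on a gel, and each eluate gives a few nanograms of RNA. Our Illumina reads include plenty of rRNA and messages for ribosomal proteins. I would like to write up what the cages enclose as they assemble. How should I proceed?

Your most important sample is still to be made: an eluate from cells without cages. Cellular complexes can stick to beads and may shield RNA from benzonase. A few nanograms could come largely from that source, even with a clean protein gel.

1. Prepare three independent pairs of producing and mock-transfected cultures, matching cell numbers.
2. Use identical bead amounts, washes, digestion and elution volumes. Record RNA yields and sequence the mocks even if they seem empty.
3. Compare cage and mock counts in edgeR. Begin with candidates at least eightfold higher in counts per million, with adjusted p below 0.01, excluding barely detected transcripts. These cutoffs are unproven for your beads, so tighten them if comparisons between mocks produce hits.
4. Check candidates and rRNA by RT-qPCR on equal eluate volumes, since similar proportions can hide different amounts.
5. Sequence total RNA from both cultures before claiming selectivity.
6. Open the cages and digest again, handling the mock identically, to test enclosure.

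If the rRNA is not enriched, describe it as indistinguishable from background, without ruling out nonselective capture.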